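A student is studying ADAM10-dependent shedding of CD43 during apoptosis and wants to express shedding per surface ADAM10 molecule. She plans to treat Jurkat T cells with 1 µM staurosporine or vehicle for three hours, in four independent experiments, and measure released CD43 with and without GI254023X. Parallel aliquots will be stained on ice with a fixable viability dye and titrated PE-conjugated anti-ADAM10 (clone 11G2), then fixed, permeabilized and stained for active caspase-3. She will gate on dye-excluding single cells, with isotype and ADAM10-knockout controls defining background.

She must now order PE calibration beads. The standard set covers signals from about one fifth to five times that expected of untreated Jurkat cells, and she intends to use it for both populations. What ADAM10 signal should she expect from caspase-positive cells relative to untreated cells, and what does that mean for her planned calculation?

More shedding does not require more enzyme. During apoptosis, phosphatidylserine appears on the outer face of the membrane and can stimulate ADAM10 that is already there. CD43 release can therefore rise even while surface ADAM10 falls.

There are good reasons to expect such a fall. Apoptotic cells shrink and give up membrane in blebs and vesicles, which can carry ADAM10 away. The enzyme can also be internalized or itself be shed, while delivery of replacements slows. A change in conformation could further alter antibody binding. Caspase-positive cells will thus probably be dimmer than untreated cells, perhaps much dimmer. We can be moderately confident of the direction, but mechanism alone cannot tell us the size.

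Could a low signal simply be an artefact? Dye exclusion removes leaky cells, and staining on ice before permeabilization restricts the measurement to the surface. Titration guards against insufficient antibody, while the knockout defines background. That leaves conformation untested, since a hidden epitope and an absent protein look identical in all these controls. With 11G2 the effect of apoptosis is severe, a finding that rests on limited experimental evidence rather than on deduction: most caspase-positive T cells stain negative even though CD43 shedding goes up. Masking after phosphatidylserine exposure is the probable cause, but it has not been established that surface abundance stays unchanged.

Her apoptotic signal will thus probably fall below the standard beads, and extending the range would only measure antibody binding more precisely. She cannot use it as the number of enzyme molecules, nor assume that the untreated number still applies.

She should put the beads and the per-molecule calculation on hold and measure relative surface ADAM10 by biotinylating sorted, intact live and apoptotic cells, followed by streptavidin capture and a denaturing immunoblot. If the apoptotic cells retain much more ADAM10 by that measure than by parallel staining, masking is supported, whereas matching decreases would indicate real loss. Meanwhile, the flow result should be reported only as 11G2 epitope accessibility.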